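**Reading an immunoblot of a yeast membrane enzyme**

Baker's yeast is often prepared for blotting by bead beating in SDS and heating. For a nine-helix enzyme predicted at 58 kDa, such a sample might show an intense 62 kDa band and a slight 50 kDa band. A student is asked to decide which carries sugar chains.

Position cannot decide this. Glycosylated multipass monomers can migrate below prediction, while SDS extraction and heat, even 65°C, can leave most molecules in a compact aggregate band about a quarter higher. First prepare a gentle counterpart. Solubilize membranes in buffered saline containing 1% dodecyl maltoside and protease inhibitors overnight at 4°C, clarify by centrifugation, and denature overnight in reducing SDS buffer at room temperature. Blot both preparations together. If harsh handling transfers signal upward, the upper band is probably aggregate. If it persists unchanged, it may reflect real modification. Test for sugars afterward.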